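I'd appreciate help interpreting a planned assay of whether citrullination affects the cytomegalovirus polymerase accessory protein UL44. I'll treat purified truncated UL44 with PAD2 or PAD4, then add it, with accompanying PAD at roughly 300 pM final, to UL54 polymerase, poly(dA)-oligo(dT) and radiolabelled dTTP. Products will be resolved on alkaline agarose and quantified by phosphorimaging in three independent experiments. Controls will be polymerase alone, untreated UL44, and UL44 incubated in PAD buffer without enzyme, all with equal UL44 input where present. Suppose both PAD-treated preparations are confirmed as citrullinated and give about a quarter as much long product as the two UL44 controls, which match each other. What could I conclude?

Your matching UL44 controls show that the incubation and PAD buffer, including its calcium, do not account for the loss. The remaining difference besides citrullination is the PAD that travels into the synthesis reaction, so it is worth asking whether that could inhibit the polymerase itself.

To do so by binding, 300 pM enzyme would have to tie up most of the polymerase, UL44 or primer-template. These are normally present at nanomolar levels or above, so there should be far too little PAD. It could instead act catalytically on UL54, but PADs generally need calcium in the high micromolar to millimolar range, and magnesium does not substitute. Trace enzyme with diluted calcium in a polymerase buffer is unlikely to remove three quarters of the activity. Adding 300 pM PAD to untreated UL44 just as synthesis starts would close that point cheaply, but I would expect no effect.

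You could reasonably conclude that citrullination by either PAD2 or PAD4 impairs this truncated UL44's ability to support long-chain DNA synthesis by UL54 in vitro, leaving about a quarter of the control product. The polymerase-alone lane will show how much of that remainder still reflects stimulation by UL44. Losing arginine's positive charge could plausibly weaken DNA binding, but this assay does not separate that from altered dimerization, folding or UL54 binding, and a fourfold drop in product need not mean a fourfold drop in processivity. Whether full-length UL44 is modified at the same sites and to the same extent during infection remains a separate question.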